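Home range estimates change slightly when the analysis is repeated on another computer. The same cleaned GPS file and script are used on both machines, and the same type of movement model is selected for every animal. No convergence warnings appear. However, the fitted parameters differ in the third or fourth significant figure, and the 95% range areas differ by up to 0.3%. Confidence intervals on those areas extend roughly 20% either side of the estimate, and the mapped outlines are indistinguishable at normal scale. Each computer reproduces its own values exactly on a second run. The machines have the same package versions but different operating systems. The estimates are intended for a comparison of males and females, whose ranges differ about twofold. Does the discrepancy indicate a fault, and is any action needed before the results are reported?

No, this does not indicate a fault, and the results can be reported as they stand.

Movement models are fitted by numerical optimisation, which stops once further improvement falls below a tolerance. Different operating systems use different compilers and maths libraries, so rounding differs slightly and the optimiser stops at a slightly different point, even with identical package versions. Exact repeatability on each machine, the same selected models and the absence of warnings all fit that explanation.

The largest discrepancy, 0.3%, is about one seventieth of the 20% uncertainty on either side of an estimate, and it has no bearing on a twofold difference between the sexes. There is no need to tighten tolerances or make the machines agree.

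Only routine reporting steps remain:

- Take all final numbers and figures from one machine, so that the text and tables match, and save the fitted model objects.
- Record the operating system and software versions, for example with sessionInfo() in R.
- Round areas to two or three significant figures and give their confidence intervals.

If the code is archived, a line in the README saying that areas may vary by about 0.3% between platforms will save the next person from wondering.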